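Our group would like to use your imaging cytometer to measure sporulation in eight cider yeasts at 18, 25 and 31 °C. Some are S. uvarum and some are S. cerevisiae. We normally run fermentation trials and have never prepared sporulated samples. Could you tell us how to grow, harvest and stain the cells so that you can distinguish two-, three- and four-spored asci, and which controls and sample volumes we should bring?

I would grow all eight strains at 25 °C, split them between the three temperatures only at sporulation, and bring them fixed, with a DNA stain to support brightfield counting. S. uvarum dislikes heat, so this keeps growth effects separate from sporulation effects. Sporulate on plates at all three temperatures, because 31 °C is around the limit for S. uvarum, where liquid cultures can nearly fail even in strains that sporulate well on agar.

Grow a fresh colony overnight in 5 mL of YPD, pellet gently and resuspend in 450 µL of sterile water. Spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar) and incubate one plate per temperature. Sporulation needs plenty of oxygen, so do not seal them airtight.

On day ten, scrape a quarter of the lawn into 1 mL of water, sampling on days three and seven too if speed matters. Spin at 2,000 g for three minutes, fix in 70% ethanol for 30 minutes, wash and refrigerate in PBS. On imaging day, stain with 1 µg/mL DAPI for 15 minutes in the dark, wash, and pipette to disperse clumps. Avoid lytic enzymes and hard sonication, which break up asci. Spore outlines should decide the count, because mature spores can stain poorly and some nuclei never get packaged.

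Bring about 500 µL per sample at roughly 20 million cells per mL, which leaves room for dilution and repeats. Three independent cultures per strain give 72 samples per time point, and we should aim for at least 1,000 cells each. For controls, bring each strain fixed before sporulation, an unstained sporulated sample, and a reliable sporulator such as diploid SK1.

Start with a pilot of two strains and the positive control so we can check automated calls by eye, since a hidden fourth spore often makes a tetrad look three-spored. Some cider strains barely sporulate, and some S. uvarum may fail at 31 °C even on plates, so zeros can be real if the control works.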